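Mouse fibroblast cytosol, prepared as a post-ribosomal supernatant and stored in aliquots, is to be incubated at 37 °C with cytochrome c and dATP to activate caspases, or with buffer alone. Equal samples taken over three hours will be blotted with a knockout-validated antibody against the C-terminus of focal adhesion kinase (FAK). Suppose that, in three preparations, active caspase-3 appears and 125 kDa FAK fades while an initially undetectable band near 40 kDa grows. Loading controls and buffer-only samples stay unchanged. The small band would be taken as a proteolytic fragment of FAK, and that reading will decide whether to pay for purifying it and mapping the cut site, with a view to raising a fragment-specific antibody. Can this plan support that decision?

Your reading depends on whether anything other than cleavage could produce a new 40 kDa band carrying FAK's C-terminus. The obvious candidate is FRNK, the separately expressed C-terminal portion of FAK, which runs at about that size and would be recognized by your antibody. In living cells, its induction could mimic cleavage. Your supernatant, however, lacks nuclei and ribosomes, so it cannot make new protein. Any FRNK already present would appear in the first sample, and since you are blotting equal samples of a soluble extract, there is no membrane or cytoskeletal store to release it later.

Could the band come from another protein? Cleavage might expose a cross-reacting epitope that knockout validation never tested. That would require an antibody otherwise specific for FAK to recognize a new product just as FAK itself disappears. This is a remote coincidence, and the sequencing you would be paying for would reveal it. The added cytochrome c is only about 12 kDa and is present from the outset, so it is a poor explanation for a growing band.

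Full-length FAK might also fade through aggregation or sticking to the tube, but neither produces a smaller species. Decay from storage or three hours at 37 °C should appear in the buffer-only samples, which stay unchanged.

What remains open is which protease makes the cut, since caspase-3 could act directly or through another enzyme. Your decision does not depend on that, because either route gives a fragment with a new N-terminus to map. Nor does it matter if some of the fragment is degraded further, given that the band accumulates.

With those results in three preparations, the plan would support calling the band a proteolytic fragment of FAK and paying to purify it and map the site. Go ahead as planned.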